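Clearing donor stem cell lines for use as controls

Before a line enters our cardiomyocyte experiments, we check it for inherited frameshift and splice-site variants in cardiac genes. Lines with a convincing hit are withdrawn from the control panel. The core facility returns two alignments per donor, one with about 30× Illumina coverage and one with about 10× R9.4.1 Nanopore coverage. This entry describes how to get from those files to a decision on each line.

Base clearance on Illumina-only calls.

1. Confirm both depths, because combining helps mainly below 15× Illumina, or for SNPs and duplications with Nanopore around 30×.
2. At our usual depths, omit Nanopore before calling and annotating. Its inconsistent indels can mislead even an appropriately trained joint caller, roughly tripling errors and creating or hiding frameshifts.
3. Validate this once, since experience elsewhere is mixed. Downsample a reference sample absent from training to our coverage, and allow joint calls only if their indel F1 exceeds that of each platform alone.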